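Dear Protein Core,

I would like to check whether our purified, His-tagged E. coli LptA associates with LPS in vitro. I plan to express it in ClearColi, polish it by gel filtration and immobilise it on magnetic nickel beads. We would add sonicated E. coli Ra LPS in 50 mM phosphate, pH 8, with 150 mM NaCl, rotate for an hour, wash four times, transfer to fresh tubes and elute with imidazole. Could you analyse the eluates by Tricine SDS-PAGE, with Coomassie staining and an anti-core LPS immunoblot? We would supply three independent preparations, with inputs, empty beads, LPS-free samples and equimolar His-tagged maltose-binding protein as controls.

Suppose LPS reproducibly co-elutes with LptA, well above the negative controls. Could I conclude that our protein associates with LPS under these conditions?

The expression host is where I would look first, because LptA could carry its own ligand through purification. ClearColi makes lipid IVA, which lacks the core sugars your antibody recognises, so any carryover should not masquerade as added Ra LPS. Your LPS-free samples check this directly, along with antibody cross-reaction with the protein. Residual lipid IVA might occupy some binding sites, but that would mainly weaken the signal, and you are asking about a clear positive.

Next I wonder whether LPS could reach the eluate without LptA's help. Ra LPS forms aggregates even after sonication, and it can stick to plastic or interact with nickel surfaces through its phosphates. Magnetic collection avoids pelleting those aggregates, while phosphate, salt and four washes should reduce weak adsorption. Moving to fresh tubes leaves wall-bound material behind. Empty beads measure the remaining background, and tagged maltose-binding protein tests whether the tag or an unrelated protein coating is enough to retain LPS.

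Detection also seems appropriate. Tricine gels resolve small, rough LPS species, Ra LPS has a complete core, and the inputs show whether transfer and antibody recognition work. Coomassie staining will reveal whether comparable amounts of LptA and control protein were recovered, so unequal bead loading should not mislead you.

Finally, LptA can oligomerise, and it might capture LPS aggregates as well as individual molecules. That would matter if you wanted an affinity, a stoichiometry or proof that lipid A sits in the transport groove. Your proposed statement depends on none of these, since retaining aggregated LPS is still association. Gel filtration and independent preparations also make a stray contaminant or misfolded protein an unlikely explanation.

I would go ahead as planned. If LPS reproducibly co-elutes well above those controls, you can conclude that your His-tagged LptA associates with Ra LPS under these conditions. I am quite confident that the risk of a misleading positive is low for a claim of that scope.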